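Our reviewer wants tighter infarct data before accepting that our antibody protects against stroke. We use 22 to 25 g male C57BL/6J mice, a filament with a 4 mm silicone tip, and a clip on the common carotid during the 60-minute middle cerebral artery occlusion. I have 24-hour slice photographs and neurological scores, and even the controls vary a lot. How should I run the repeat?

Drop the clip and change the filament. Around half of these mice feed the posterior cerebral artery from the carotid without basilar backup. Either clipping or a long tip can infarct their hippocampus and thalamus, about doubling the damage. Look for this in your photographs, because Doppler over the middle cerebral territory would miss it.

For the repeat, retract the hyoid gently, divide the ligated occipital artery, and move the posterior digastric laterally. Doubly ligate and divide the external carotid. Tie the pterygopalatine artery releasably, or collateral flow will weaken the ischemia.

Insert a 0.23 mm filament with a 1.5 mm coating through the stump, controlling bleeding with suture tension. Secure it when flow drops, aiming for over 80%. Both common and internal carotids stay open. After an hour, withdraw, close the stump, and undo the pterygopalatine tie.

Report 100 × (contralateral volume − surviving ipsilateral volume) / contralateral volume. Not every laboratory sees the same benefit, so verify posterior sparing in a pilot and size your groups from it.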